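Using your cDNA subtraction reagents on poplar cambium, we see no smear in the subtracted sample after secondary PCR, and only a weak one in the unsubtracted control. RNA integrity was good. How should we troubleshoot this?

The weak unsubtracted control puts the main problem outside the subtraction itself. My best bet is too little adaptor-ligated cDNA, since cambium extracts can carry polysaccharides and phenolics that inhibit enzymes even when the RNA looks intact.

Start by running the kit's PCR control, if supplied, beside your unsubtracted sample, and do the ligation test on both testers. For that test, compare a gene-specific primer plus the outer adaptor primer against two gene-specific primers, using a poplar housekeeping fragment with no internal RsaI site. The results separate three causes:

- If both ligation test products are weak, suspect low cDNA yield or loss during cleanup. Check the digested cDNA on a gel. Repurify the RNA by LiCl precipitation or a plant column, aiming for an A260/230 near 2, and restart with about 2 µg poly(A) RNA. If tissue is scarce, use template-switching cDNA amplification from total RNA.
- If the adaptor product is more than about fourfold weaker than the internal one, ligation is poor. Confirm that RsaI shifted the cDNA down to roughly 0.1 to 2 kb, clean it up again, and religate overnight at 16 °C with fresh ligase and ATP-containing buffer.
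- If ligation passes or the PCR control is also weak, suspect the PCR. The initial five minutes at 75 °C must precede any denaturation, because it creates the primer sites, and a polymerase requiring heat activation cannot do this fill-in. With that right, try 30 primary cycles instead of 27, lower the annealing temperature by 2 °C, and sample the nested PCR at 12, 15 and 18 cycles.

Repeat the hybridizations only once the unsubtracted control gives a strong smear by about 12 nested cycles. If the subtracted sample alone stays blank, check that the drops did not dry out and that the two first hybridizations were combined without denaturing again. Should the cause remain unclear, carrying the kit's control RNA through alongside yours will separate reagent failure from a sample problem.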